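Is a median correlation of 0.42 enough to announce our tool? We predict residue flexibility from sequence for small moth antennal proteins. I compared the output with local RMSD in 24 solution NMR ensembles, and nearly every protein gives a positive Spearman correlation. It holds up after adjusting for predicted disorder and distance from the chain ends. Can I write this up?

Neither adjustment accounts for loops, which usually vary more than helices and strands even in ordered regions. A tool that merely finds loops could pass your test.

Predict secondary structure from each sequence and score helix 1, strand 2 and coil 3. Compute this rule's Spearman correlation with RMSD per protein, averaging tied ranks. Subtract it from your tool's correlation and apply a Wilcoxon signed-rank test to the differences. Claim added skill only if you win significantly. For scale, limited evidence puts even structure-based simulation near 0.7.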